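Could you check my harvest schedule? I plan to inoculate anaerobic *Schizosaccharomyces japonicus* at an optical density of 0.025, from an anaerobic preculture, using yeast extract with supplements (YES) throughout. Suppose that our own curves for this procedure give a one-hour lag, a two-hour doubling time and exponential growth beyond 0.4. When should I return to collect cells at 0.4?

A schedule like this depends on growth repeating itself, and it can collapse when the figures come from a method that behaves differently from place to place. With this yeast, that concern attaches to Edinburgh Minimal Medium. It can support roughly aerobic rates without oxygen or added sterols at 37 °C, but laboratories get inconsistent results, still unexplained, so you would need to pilot it before fixing a harvest.

You are using YES, a tested anaerobic medium that needs neither ergosterol nor Tween 80, and your figures come from your own procedure. The ordinary calculation therefore applies. Going from 0.025 to 0.4 is a sixteenfold rise, or four doublings, which takes eight hours. Add the lag and harvest nine hours after inoculation.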